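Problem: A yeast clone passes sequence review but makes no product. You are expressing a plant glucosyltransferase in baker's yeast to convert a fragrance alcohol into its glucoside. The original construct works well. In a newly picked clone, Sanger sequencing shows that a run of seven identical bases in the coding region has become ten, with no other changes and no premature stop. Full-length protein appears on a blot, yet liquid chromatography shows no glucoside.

Suspect the three added bases. They preserve the frame but insert an amino acid, which can be enough to disable an enzyme. How often this happens is unknown, so label the clone "in frame, function unresolved" and test it. Assay several independent ten-base transformants beside the seven-base original and a frameshifted control. Confirm that the alcohol is available in each culture, and resequence the run from the cells you assayed. If the original works and the longer version consistently gives nothing, mark that length inactive and return to the original construct.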